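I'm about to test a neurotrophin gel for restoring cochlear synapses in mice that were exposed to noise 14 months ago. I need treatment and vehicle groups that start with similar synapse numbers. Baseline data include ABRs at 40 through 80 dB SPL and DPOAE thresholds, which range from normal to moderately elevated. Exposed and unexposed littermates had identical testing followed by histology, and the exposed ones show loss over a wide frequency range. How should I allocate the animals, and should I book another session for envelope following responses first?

Base the allocation on wave 1 amplitude at 60 dB SPL. With mixed thresholds it is tempting to rank mice by their 80 dB responses or growth slopes, but for longstanding, widespread damage those are poorer guides to synapse number. You can probably skip the extra session, since envelope responses lose their apparent edge once the ABR is read at 60.

1. Inspect the 60 dB traces from your highest-threshold mice, and repeat unclear ones with more sweeps.
2. In the littermates, fit count = b0 + b1 × amplitude at corresponding frequencies. A DPOAE term will change little.
3. Run repeated ten-fold cross-validation by animal, with 70 and 80 as alternatives chosen within the training sets, because 60 is not established across strains. Check that you beat mean-only and DPOAE-only predictions.
4. Rank the living mice by predicted count, pair neighbors, and randomize within pairs. Confirm that DPOAE thresholds are balanced too.

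Individual estimates will be off by roughly two synapses per hair cell and may partly reflect hair cell health, so keep histology as your treatment endpoint.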